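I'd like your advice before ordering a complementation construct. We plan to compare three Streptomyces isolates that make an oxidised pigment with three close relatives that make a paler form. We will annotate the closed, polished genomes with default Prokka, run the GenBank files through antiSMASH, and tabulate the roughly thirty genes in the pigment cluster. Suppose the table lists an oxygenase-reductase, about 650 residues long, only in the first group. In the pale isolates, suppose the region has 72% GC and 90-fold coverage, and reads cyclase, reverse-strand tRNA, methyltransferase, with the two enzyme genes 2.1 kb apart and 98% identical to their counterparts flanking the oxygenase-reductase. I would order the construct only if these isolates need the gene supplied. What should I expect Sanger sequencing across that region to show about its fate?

Before treating a blank in the table as a deletion, we should ask what occupies that interval. A 650-residue protein needs 650 × 3 = 1,950 bases, leaving 2,100 − 1,950 = 150 for a stop codon and spacers. So the pale isolates have almost exactly the room the gene needs, between nearly identical neighbours. A tRNA of under 100 bases explains very little of it.

Could the assembly be wrong? Closed, polished genomes at 90-fold coverage make the same error in three isolates unlikely. Unrelated DNA could have replaced the gene, but would have to match its length by coincidence. A pseudogene is more plausible, although a stop or frameshift usually leaves sizeable fragments that get called as coding sequences, and we see none.

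What could remove the annotation while leaving the DNA? Prokka predicts tRNAs with Aragorn and, by default, discards coding predictions that overlap them, even on the opposite strand. GC-rich coding sequence can mimic a tRNA fold, so one false call could erase the whole oxygenase-reductase. Given an annotated GenBank file, antiSMASH uses the supplied genes and inherits the omission.

Why would that track pigment colour? Close relatives could share a few substitutions that tip the tRNA prediction over its threshold, along with a separate difference in regulation or enzyme activity that makes them pale. Colour therefore cannot establish gene loss.

We should expect Sanger sequencing to match the assembly and show the oxygenase-reductase still there, probably as an intact reading frame with the supposed tRNA inside it on the opposite strand. We can be quite confident of its presence, less sure it is intact, and cannot yet say whether it works.

Let's hold the order while we translate the existing 2.1 kb and align it with the protein from the oxidised-pigment isolates. We would need evidence of a disabling mutation or failed expression to justify supplying the gene.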